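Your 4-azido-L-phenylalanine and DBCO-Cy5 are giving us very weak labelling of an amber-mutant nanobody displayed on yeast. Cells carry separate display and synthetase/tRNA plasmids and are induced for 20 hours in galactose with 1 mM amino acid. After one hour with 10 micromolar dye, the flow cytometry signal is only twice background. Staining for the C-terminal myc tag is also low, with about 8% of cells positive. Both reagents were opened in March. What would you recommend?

The low myc signal suggests that the main problem is too little full-length nanobody on the surface, since myc staining does not depend on the click reaction. I'd fix display before replacing reagents.

Poor amber suppression is likeliest, followed by plasmid loss or poor induction. Run the parent nanobody alongside the mutant with and without amino acid, staining for myc and any upstream tag, such as HA. If the parent is also low, use fresh transformants, maintain both selections, and induce log-phase cells at OD600 0.5 to 1 at 20°C for 24 hours.

If only the mutant is low, confirm that the synthetase accepts azidophenylalanine, try 2 mM freshly dissolved amino acid protected from light, and check the medium's pH. Should myc remain unchanged with and without amino acid, suspect the stock or the synthetase/tRNA plasmid. Otherwise, try two or three other exposed positions.

Co-stain for myc with a green fluorophore and read Cy5 within that gate, because twice background overall could hide well-labelled cells. If those cells are dim, try 50 to 100 micromolar dye for two hours at room temperature in azide-free PBS, then wash thoroughly with PBS/BSA. Sodium azide consumes DBCO.

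Reagents stored dry, cold and dark are probably fine, but old solutions are less reliable. If labelling still fails, test the dye on azide beads and replace it if negative.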